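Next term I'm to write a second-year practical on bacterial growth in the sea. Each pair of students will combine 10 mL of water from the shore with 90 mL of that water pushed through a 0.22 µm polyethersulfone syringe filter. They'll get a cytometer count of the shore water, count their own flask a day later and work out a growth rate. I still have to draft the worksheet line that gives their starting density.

Writing "divide by ten" would hand them a doubling without any growth. These filters let through roughly a tenth of the heterotrophic prokaryotes, a smaller-celled and taxonomically skewed share, so the diluent contributes about as many cells as the inoculum.

Since membranes differ, I'll have students count their filtrate and a cell-free blank too. The worksheet will define f as filtrate divided by shore water, each minus the blank, with 0.12 for anyone lacking counts. It will say, "Expect your shore-water count times (0.1 + 0.9f). Count your flask immediately and calculate growth from that."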